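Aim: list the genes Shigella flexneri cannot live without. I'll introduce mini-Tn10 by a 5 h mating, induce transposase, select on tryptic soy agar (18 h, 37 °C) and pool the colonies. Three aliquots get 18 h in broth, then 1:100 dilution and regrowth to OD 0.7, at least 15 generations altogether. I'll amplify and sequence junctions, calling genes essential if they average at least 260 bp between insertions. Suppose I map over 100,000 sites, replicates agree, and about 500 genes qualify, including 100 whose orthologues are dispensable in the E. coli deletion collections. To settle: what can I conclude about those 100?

Let's start with what an empty gene means: we recovered few of its mutants after plating and competition. The deletion collections asked only whether a mutant could grow on its own.

How much does that matter? Over 15 generations, a mutant growing at half speed falls behind roughly 180-fold, and one at 70% speed roughly 20-fold. Both also enter the pool as smaller colonies. That is enough to push many viable mutants below detection, and replicates would agree because they share the same selection. Plenty of dispensable E. coli genes cause such defects when deleted, so this could explain much of our 100.

We could also get gaps by chance. We have roughly one site per 45 bp, which protects typical genes well, but Tn10 has target preferences, so some short genes will qualify falsely.

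So we can call these 100 candidates for reduced fitness under our conditions, but we cannot call them Shigella-specific essentials. Most likely, many are slow growers, some are insertion gaps, and few are truly indispensable. We should check whether the E. coli deletions grow poorly, sequence the pool before broth growth, and then test the remaining candidates by clean deletion with long incubation, or by conditional depletion.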